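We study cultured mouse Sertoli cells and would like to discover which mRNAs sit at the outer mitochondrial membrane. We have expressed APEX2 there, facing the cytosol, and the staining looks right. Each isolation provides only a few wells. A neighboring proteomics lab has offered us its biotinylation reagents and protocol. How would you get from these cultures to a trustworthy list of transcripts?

Order biotin-aniline and plan on using it at 5 mM. Proteomics protocols normally specify 0.5 mM biotin-phenol, a dose that forfeits RNA you cannot spare. Tenfold more of either probe boosts recovery, but concentrated biotin-phenol also collects considerably more distant RNA. Biotin-aniline keeps its selectivity, perhaps because its radicals are quenched sooner.

This behavior is established only in HEK293T cells, mainly with the L242F enzyme variant, and the best dose may differ in yours. Begin with a pilot.

1. Give parallel wells 0.5 or 5 mM biotin-aniline in medium for 30 minutes at 37°C. Include no-peroxide wells, and check viability in one. The probe alone should do little harm, although the complete reaction is toxic.
2. Pulse with 1 mM hydrogen peroxide for 10 seconds.
3. Stop with three washes containing 10 mM ascorbate, 10 mM azide and 5 mM Trolox.
4. Isolate RNA immediately, digest DNA, save an input aliquot and enrich on streptavidin beads.
5. Assay an expected mitochondrial-surface mRNA and a nuclear RNA by RT-qPCR. Try Neat1 for the latter, since these male cells will not express Xist.
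6. With equal cDNA fractions, compute percent recovery = 100 × k × 2^(Ct_input − Ct_enriched). To get k, divide the mass of input RNA reverse transcribed by the mass put on the beads, then by the fraction of eluate reverse transcribed.
7. Choose 5 mM if target recovery climbs without a fall in the target-to-nuclear recovery ratio. A protein blot cannot make this decision for you.

For sequencing, label cells expressing cytosolic APEX2 in exactly the same way. Your membrane is open to the cytosol, so enrichment over a no-peroxide sample alone would admit many transcripts that are merely passing by. Rank genes against the cytosolic reference, set the threshold by ROC analysis of known positives and negatives, and verify new candidates by single-molecule FISH.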